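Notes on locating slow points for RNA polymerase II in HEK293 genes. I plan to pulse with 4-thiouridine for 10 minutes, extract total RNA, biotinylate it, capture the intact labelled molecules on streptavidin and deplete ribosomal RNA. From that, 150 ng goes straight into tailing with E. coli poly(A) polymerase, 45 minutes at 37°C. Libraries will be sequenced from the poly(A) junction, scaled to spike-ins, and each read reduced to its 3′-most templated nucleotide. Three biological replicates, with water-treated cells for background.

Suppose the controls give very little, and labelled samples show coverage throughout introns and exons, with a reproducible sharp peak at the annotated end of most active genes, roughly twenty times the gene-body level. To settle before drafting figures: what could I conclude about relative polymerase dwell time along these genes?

The method reports the 3′ end of every labelled RNA. For a chain still being made, that end marks the polymerase active site, so read density reflects dwell time. However, a transcript that was labelled, cleaved and polyadenylated during the pulse is also captured, and it already has a poly(A) junction. Sequencing cannot tell that junction from one made in vitro, and nothing in this protocol removes these molecules.

Could they account for a twentyfold peak? At roughly 2 to 3 kb per minute, a polymerase spends a few hundredths of a second on each nucleotide, whereas finished transcripts accumulate for minutes and all end within a few nucleotides of the cleavage site. Even a small recovered fraction would be enough. The water controls cannot reveal this because the RNA is properly labelled, and replicates and spike-ins will simply reproduce it.

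I therefore cannot conclude that polymerase dwells twenty times longer at gene ends. The peak most likely represents newly finished mRNA. Polymerase may also slow there, but these data cannot separate the two.

Away from polyadenylation sites, the coverage is consistent with nascent RNA and can give a provisional picture of relative dwell time within each gene. I should mask annotated and alternative polyadenylation sites, genomic A-rich stretches that allow internal priming, and the exact ends of exons and introns, where splicing leaves free 3′ ends.

Before drafting figures, I will make a library from the same labelled RNA without poly(A) polymerase. A terminal peak that persists while gene-body signal collapses identifies native tails and gives me the sites to mask. To measure slowing near gene ends, I will ligate a 3′ adapter to polymerase-associated RNA, discard reads with untemplated tails, and still exclude the cleavage site itself.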